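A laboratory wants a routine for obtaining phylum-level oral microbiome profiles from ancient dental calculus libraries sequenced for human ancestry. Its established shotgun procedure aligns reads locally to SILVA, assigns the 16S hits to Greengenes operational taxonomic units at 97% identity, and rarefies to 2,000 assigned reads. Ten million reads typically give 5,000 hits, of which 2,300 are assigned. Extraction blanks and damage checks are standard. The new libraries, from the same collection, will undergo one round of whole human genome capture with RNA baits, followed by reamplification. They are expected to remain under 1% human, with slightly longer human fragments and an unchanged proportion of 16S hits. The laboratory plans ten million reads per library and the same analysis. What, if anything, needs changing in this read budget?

Ten million reads give 5,000 hits and 2,300 assignments, so 46% of hits are assigned. I need 2,000, which means a fall to 40% uses up the whole margin. Libraries below the threshold are dropped altogether.

Could human reads crowd out the bacteria? At under 1%, they cannot matter much. Could human rRNA genes inflate the SILVA hits? With 18S making up roughly 0.02% of the genome, 100,000 human reads would contribute about twenty, which is negligible without strong preferential capture. Contamination and damage already have their checks.

The unchanged proportion of 16S hits looks reassuring, but I rarefy assigned reads, and those pass a different test. A local alignment needs only part of a read to resemble 16S, whereas assignment needs a 97% match to a reference. In a 60-base read, two mismatches are enough to fail. More than half the hits already fail, so a steady hit count does not guarantee a steady usable count.

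Would capture change that fraction? The bacterial reads are now molecules that survived hybridization and washing, probably with selection on length and composition, and were then amplified again. Longer fragments might assign better, but the expected length gain concerns human DNA, and I cannot transfer it to this background. Polymerase substitutions should be too rare to matter much. However, reamplifying a small recovered pool can create chimeras, and partial bait matches could favour conserved or merely rRNA-like fragments. Chimeric and partly matching reads can still hit SILVA locally while failing assignment.

I cannot tell how large that loss would be, but nothing stated excludes it, and losing just 13% of assignments reaches the threshold. At an illustrative 30% assignment rate, I would have only 1,500 reads. Doubling the depth would tolerate a rate as low as 20%.

I would therefore budget twenty million reads per captured library, keeping the same analysis. I would check the assigned, nonduplicate 16S counts in the first few libraries before fixing that depth as routine.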